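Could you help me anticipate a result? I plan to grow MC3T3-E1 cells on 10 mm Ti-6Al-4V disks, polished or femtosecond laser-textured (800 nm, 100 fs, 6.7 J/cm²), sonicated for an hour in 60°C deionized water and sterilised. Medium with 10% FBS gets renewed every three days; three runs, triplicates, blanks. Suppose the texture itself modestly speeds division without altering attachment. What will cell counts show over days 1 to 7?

With attachment unchanged, both surfaces start with the same number of cells, and any difference in division rate compounds over time.

One possible interference is toxicity from ablation debris or released aluminium and vanadium. It would have to slow growth by about as much as the texture speeds it. Femtosecond pulses produce little melt, an hour of warm sonication removes most loose redeposited material, and the alloy rapidly reforms its passive oxide. Medium changes further limit accumulation. Metal release should stay well below inhibitory levels, so this is unlikely to mask the effect.

Space is the other consideration. A 10 mm disk offers about 0.8 cm², enough for very roughly 50,000 to 80,000 cells before crowding slows growth. Starting from about 2,000 cells, with a doubling time near a day and a half, leaves room for most or all of the week. Starting from 20,000 would bring confluence around day 3 or 4 and compress later differences.

Counts should therefore be nearly equal on day 1 and rise on both surfaces, with the textured disks slightly ahead by day 3 and more clearly ahead on days 5 to 7. As a rough illustration, a 10% faster division rate gives about 10% more cells on day 3 and 30% more on day 7. Seeding a few thousand cells per disk should preserve that pattern, with the gap ceasing to widen only as the disks fill.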